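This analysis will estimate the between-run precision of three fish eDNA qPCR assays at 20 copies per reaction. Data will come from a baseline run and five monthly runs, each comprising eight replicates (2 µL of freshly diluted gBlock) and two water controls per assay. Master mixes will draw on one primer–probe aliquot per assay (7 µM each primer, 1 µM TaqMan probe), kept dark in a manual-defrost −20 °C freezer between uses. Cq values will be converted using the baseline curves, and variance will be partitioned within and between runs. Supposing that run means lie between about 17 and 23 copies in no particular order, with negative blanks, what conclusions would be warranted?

If this precision estimate proved wrong despite clean blanks, the cause would be something water controls cannot reveal, such as deterioration of the repeatedly thawed primer–probe aliquot. However, short oligonucleotides at micromolar concentrations tolerate five or six thaws well, and dark storage without defrost cycles protects the probe. Damage sufficient to delay amplification by half a cycle would bring 20 copies down to about 14, and it should accumulate over time. Unordered means of 17 to 23 show no such pattern, so meaningful degradation is unlikely.

A second route to error would be treating all the scatter among run means as a run effect. At 20 copies, Poisson sampling alone gives a standard deviation of about 4.5 copies per well, or 1.6 for a mean of eight. Six such means would typically span about four copies even if the runs were identical. The observed span of six suggests a standard deviation of roughly 2.4 copies, or 12%. Subtracting the sampling variance leaves a between-run CV of roughly 9%, and less once other within-run noise is included. The planned variance partition handles this properly, although six runs will give a wide interval that may include zero.

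The warranted conclusion is that all three assays show good between-run precision at 20 copies over five months, with eight-replicate means within about 15% of nominal, no evident drift and no detected contamination. The baseline curves and reused aliquots remained serviceable under this handling. The within-run and between-run components should be reported with their intervals, noting that the latter includes preparation of each fresh dilution and that individual wells will vary by roughly 22% or more. These conclusions apply to clean synthetic template at this input, and do not establish precision at lower inputs or in field extracts.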